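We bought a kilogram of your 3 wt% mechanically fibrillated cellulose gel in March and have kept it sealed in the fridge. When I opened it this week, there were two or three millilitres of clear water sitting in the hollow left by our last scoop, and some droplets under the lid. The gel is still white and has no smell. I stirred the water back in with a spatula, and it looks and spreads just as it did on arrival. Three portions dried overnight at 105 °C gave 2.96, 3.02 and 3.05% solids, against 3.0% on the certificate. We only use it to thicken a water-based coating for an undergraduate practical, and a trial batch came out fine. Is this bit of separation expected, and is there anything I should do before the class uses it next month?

Yes, a little separation is normal, and your gel is fine to use. The fibril network releases some water on standing, which collects in hollows, and the droplets under the lid are condensation. Your solids average 3.01%, so there is no need to adjust the recipe.

1. Keep it sealed in the fridge, away from the back wall, because freezing permanently clumps the fibrils.
2. Use a clean spatula, and smooth the surface afterwards to reduce pooling.
3. Before the class, stir the whole tub, including any free water, and weigh portions into lidded pots so they don't dry on the bench.

Provided there is still no mould, discoloration or off smell next month, use it just as you did in your trial.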